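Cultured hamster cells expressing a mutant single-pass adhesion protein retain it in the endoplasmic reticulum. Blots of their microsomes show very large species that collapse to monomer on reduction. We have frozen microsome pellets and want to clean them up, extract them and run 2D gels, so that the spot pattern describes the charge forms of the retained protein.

A spot can contain only protein that stayed in solution during the clarifying spin. If S and P are the target's immunoblot signals from equal proportions of supernatant and final pellet, the fraction available for focusing is R = S/(S + P). Preparation must keep P small.

Now consider what holds the aggregates together. DTT breaks their disulfides, urea and thiourea loosen the misfolded chains, and CHAPS accommodates the released membrane anchors. Supplied together, these can free individual molecules.

A preliminary Triton X-100 wash instead removes lipid while the chains remain cross-linked. The bared anchors probably then adhere, building larger aggregates that can withstand the same mixture. P rises, and the gel may represent only a minority of the protein.

It follows that the microsomes should be rinsed without detergent, if at all, and placed straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature and spin at 16,000 × g for 45 minutes at 20°C.

The mechanism is unproven, and applying this yeast behavior to hamster cells is an extrapolation. Boil the pellet in 4% SDS with DTT to measure R, and judge any wash against an unwashed aliquot.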